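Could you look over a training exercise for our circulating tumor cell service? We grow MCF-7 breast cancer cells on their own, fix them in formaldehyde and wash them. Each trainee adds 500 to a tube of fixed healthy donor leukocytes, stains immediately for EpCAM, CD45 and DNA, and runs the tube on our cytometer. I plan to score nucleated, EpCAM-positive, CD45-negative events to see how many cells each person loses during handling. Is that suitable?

Use the CD45-negative gate as you planned. That gate undercounts in patient blood because some tumor cells carry CD45, which living cells can take up from leukocyte vesicles over hours. Your cells grew without leukocytes and were fixed before meeting any, so they have had no such opportunity.

Have each trainee gate nucleated singlets, with scatter limits wide enough for MCF-7 cells. Set the EpCAM and CD45 boundaries using fluorescence-minus-one controls and fully stained, unspiked leukocytes. Then count EpCAM-positive, CD45-negative events in the whole spiked tube and in a matching unspiked tube.

Percent recovery is 100 × (spiked count − unspiked count) / 500. Ask for replicate tubes, since the number of cells actually dispensed will vary. If someone's recovery is poor, look at their pipetting, their removal of supernatant and any clumping.

You need no extra exclusion markers for this exercise. Record the result as handling recovery, since it does not measure how completely the gate captures a patient's tumor cells.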